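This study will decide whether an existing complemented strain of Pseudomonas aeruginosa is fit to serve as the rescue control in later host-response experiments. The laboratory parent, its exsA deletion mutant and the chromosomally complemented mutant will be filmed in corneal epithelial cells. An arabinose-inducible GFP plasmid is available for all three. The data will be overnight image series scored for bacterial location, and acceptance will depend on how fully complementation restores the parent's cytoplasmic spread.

**Labels.** The parent and complemented strain will carry GFP under a type III secretion system (T3SS) promoter. The deletion mutant cannot activate that promoter and will carry the inducible plasmid.

**Rationale.** Rescue is judged against the gap between parent and mutant, so the decision depends most on measuring that gap well. In PAO1, inducing pBAD-GFP with arabinose reduces effector secretion in broth, and fewer bacteria show cytoplasmic spread than with the reporter. The mutant is confined to vacuoles. Inducing all three strains would thus more likely than not compress the gap and make partial rescue harder to recognize. In other backgrounds, the reporter is an inexpensive safeguard. Host death will not be used to validate a label, since wild-type killing is similar with both.

**Acquisition.** Cells will be infected at a multiplicity of 10. At 3 hours, they will receive medium with 200 µg/mL amikacin and 0.8 µg/mL propidium iodide. Only the deletion mutant's wells will be brought to 1% arabinose, at 3.5 to 3.75 hours. Images will be collected every hour from 4 through 20 hours.

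**Calculation.** A scorer blind to strain will record the fraction of visibly invaded cells showing cytoplasmic spread. For each independent experiment, rescue will equal (C − M) / (P − M), where C, M and P are the fractions for the complemented strain, mutant and parent. The mean will be reported with a confidence interval.

**Scope.** Results for the parent and complemented strain will apply to T3SS-expressing bacteria. Those with the system off go unseen, which may raise the apparent frequency of spread. The proportion of all host cells containing reporter-positive bacteria will also be compared, so that rescue in a small minority is not mistaken for full rescue.

**Decision.** Margins will be fixed before imaging. The strain will be accepted only if, with both carrying the reporter, it matches the parent within those margins on spread and on reporter-positive frequency.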